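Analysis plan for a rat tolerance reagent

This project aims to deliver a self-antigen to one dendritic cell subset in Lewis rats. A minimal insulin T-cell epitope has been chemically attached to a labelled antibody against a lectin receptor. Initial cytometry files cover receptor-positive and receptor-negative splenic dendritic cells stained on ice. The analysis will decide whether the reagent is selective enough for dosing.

Staining will not automatically be credited to the receptor, because a minimal epitope can itself bind dendritic cells. This is untested for our peptide. We will compare subsaturating targeted and equally loaded isotype conjugates after 15 minutes with free peptide (15 µM), unlabelled antibody (100 µg/ml), both or neither. Each subset's endpoint will be (unblocked − blocked)/(unblocked − background), using median fluorescence. If free peptide suppresses staining by the isotype or on receptor-negative cells, we will substitute a genetic antigen fusion or longer peptide and require complete receptor blockade before dosing.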